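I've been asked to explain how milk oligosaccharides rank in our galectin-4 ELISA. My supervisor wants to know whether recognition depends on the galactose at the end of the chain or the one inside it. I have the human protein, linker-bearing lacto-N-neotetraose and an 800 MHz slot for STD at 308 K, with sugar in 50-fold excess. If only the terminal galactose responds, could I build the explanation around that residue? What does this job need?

I can't build it on that silence. Galectin-4 broadens this sugar's internal galactose beyond the point where STD is measurable. Scaling to 100% would hand me a convincing terminal-only story regardless of what the inner residue does.

So I need two unfiltered proton spectra first, sugar alone and sugar with protein at my STD ratio, sharing buffer, temperature and field. I'll overlay them, and marked selective broadening will rule out my whole percentage map. A sensible fallback is a sketch showing broadened protons as probably involved and clear STD separately, with anything broad beforehand left undetermined.

Why does it broaden? Exchange between free and bound sugar is the likely cause. A minor complex could be enough, with most binding at the terminal galactose, so I can't claim that the inner one dominates either. My decision doesn't depend on settling this, because percentages can't rank a residue I can't measure.

I'll discuss the ELISA order with both galactoses as probable participants and leave them unranked.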